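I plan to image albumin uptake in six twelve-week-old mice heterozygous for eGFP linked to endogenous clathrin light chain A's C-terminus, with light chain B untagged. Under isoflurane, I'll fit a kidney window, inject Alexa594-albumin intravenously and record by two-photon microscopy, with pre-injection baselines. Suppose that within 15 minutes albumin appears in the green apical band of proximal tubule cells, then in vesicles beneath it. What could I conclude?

I'll follow the label from the syringe. Most albumin stays in plasma, while a small fraction is filtered and reaches megalin and cubilin on the proximal tubule. Because so little passes, could a trace of free dye account for the signal? It would filter readily, but this charged dye should mostly continue into urine rather than concentrate in apical vesicles, and a purified conjugate makes that concern small.

Next, the albumin meets the clathrin-rich zone beneath the microvilli. Only some light chains are green, but they mix with untagged ones in coats, so the band should mark that zone faithfully. Two-photon imaging cannot resolve individual pits there, which limits what overlap proves.

The vesicles then shed their coats, so I expect red to move beneath the green. Lysosomes eventually digest albumin and retain dye, but that would still record uptake. Their autofluorescence cannot explain a new signal absent from the baselines.

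I would conclude that proximal tubule cells in these living mice take up filtered albumin within minutes, through the clathrin-rich apical region and into deeper endocytic compartments, and that the tagged allele permits and usefully marks this process. That is consistent with clathrin-mediated endocytosis, although proving dependence on clathrin would need a perturbation, and showing a normal uptake rate would need wild-type comparison.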